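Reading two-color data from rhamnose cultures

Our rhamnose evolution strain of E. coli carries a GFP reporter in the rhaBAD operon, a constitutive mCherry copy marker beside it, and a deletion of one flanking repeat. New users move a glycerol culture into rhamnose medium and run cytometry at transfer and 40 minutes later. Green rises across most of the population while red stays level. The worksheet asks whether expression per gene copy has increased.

1. Check the elapsed time. Duplications that omit a marker confuse these readings after generations of selection have let rare cells spread. Forty minutes allows about one division at most, so they cannot explain this shift.
2. Accept level mCherry as unchanged dosage. There is no reason to run qPCR here.
3. Subtract autofluorescence from both channels and compare median green-to-red ratios between the time points, since dividing by red helps correct for cell size.
4. Record increased expression per copy, as expected when rhamnose induces its operon.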